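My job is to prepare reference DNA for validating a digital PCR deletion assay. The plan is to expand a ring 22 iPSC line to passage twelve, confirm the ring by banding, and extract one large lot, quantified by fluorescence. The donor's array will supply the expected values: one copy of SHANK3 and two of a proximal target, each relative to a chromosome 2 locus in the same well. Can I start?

Loading error is the obvious worry, but a reference locus in the same well cancels it. The weaker point is that the standard gets its value before it has been made. Anything that changes as it multiplies can leave such a value behind, and a coarse inspection won't reveal that.

Here twelve passages separate the value from the product, and rings can break or vanish along the way, probably through sister chromatid exchange. A new deletion could pull the proximal target below two. Ring loss with duplication of the normal homologue would lift SHANK3 towards two. Either way, I'd fail an accurate assay.

Even stable donor fibroblasts and a ring in every spread can't certify an iPSC ring's content. I must measure the lot itself. I'll harvest as early as yield allows, run an aliquot on a copy-number array with SNP probes, and convert calibrated log2 ratios L using C = 2 × 2^L. I'll release the lot only if the two segments fit one and two copies within noise, and the retained part of chromosome 22 is still heterozygous.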